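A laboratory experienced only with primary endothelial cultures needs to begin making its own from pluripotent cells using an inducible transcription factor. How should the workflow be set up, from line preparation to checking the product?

I would use doxycycline-inducible ETV2, alone or after a short mesoderm induction, which gives endothelial cells in three to four days. Obtain a validated line if possible, and spend a few passages learning iPSC culture first, since poor starting cells cause many failures.

Maintain the cells in mTeSR Plus or E8 on Matrigel, feeding daily and clump passaging with 0.5 mM EDTA at 70 to 80% confluence. To make your own line, deliver Tet-on ETV2 by piggyBac, select, and screen several clones for uniform induction without leakiness. AAVS1 targeting takes longer but is better for comparing genotypes, while modified mRNA avoids integration. Bank early, after checking karyotype, mycoplasma and OCT4 (above 90%).

Dox alone is simplest, so pilot it first. Seed single cells on Matrigel in mTeSR with 10 µM Y-27632, comparing 1, 2 and 3 million per well of a six-well plate, as clones may differ. The next day, when nearly confluent, rinse and give 1 µg/mL dox in plain DMEM/F12, feeding daily for three days. Avoid Advanced DMEM/F12, ITS and standard B-27 here, since they contain insulin, which lowers purity. Expect to harvest fewer cells than you seeded.

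The mesoderm route needs fewer starting cells. Seed the same way at about 20,000 per cm². The next day, switch to Advanced DMEM/F12 with GlutaMAX, 60 µg/mL ascorbic acid phosphate and 6 µM CHIR99021. After 48 hours, replace the CHIR with 1 µg/mL dox, 50 ng/mL each of VEGF-A and FGF2, 10 ng/mL EGF and 10 µM SB431542 for another 48 hours, feeding daily. On the first run, try three densities and 4, 6 and 8 µM CHIR, because lines differ.

Measure CD31 and CD144 by flow at harvest, with a no-dox well and your primary cells as controls. Aim for over 90% double positives and enrich with CD144 beads if you fall short. If conversion is poor, stain for ETV2: patchy expression suggests silencing, while uniform expression points to medium, density or mesoderm induction. Expand without dox on fibronectin in EGM-2 with VEGF and SB431542, or on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.

After a passage, confirm junctional VE-cadherin, vWF, loss of OCT4, TNF-induced ICAM-1 and sprouting in fibrin. Matrigel cords alone prove little, as other cell types form them too. Expect less mature cells with a shorter useful life than primary cultures, so freeze early and use them within about three passages.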